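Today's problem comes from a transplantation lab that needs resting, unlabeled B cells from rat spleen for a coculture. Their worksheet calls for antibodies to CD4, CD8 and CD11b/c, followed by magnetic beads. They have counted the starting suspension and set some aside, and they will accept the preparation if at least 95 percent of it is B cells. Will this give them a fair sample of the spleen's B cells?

What catches a rat immunologist's eye is anti-CD4 in a cocktail meant to leave B cells alone. That works in mice. In the rat, however, most marginal zone B cells have CD4 on their surface, and close to half rival CD4 T cells in brightness. Rats have a broad marginal zone, so we are talking about a lot of cells.

Think about what the magnet will do. Follicular cells stay in suspension, while perhaps half or more of the marginal zone cells leave with the beads. Those you keep are skewed toward low CD4. And you can still meet your purity target, because a tube of follicular cells is a tube of B cells.

So first, and above all, cross out CD4. Pull out T cells with CD3 or TCRαβ, and myeloid cells with CD11b/c. If contaminants remain, sort on a positive B-cell marker. Don't let CD4 creep back in through a dump channel.

Second, take that reserved sample and find your subsets. Marginal zone cells are CD45RA-positive and HIS57-bright, or IgM-high and IgD-low. Don't rely on CD1d, which is just as bright on macrophages and dendritic cells.

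Third, test each depletion antibody on that sample, looking at marginal zone and follicular cells separately. If it stains either, it goes.

Fourth, run the separation and do the bookkeeping. Multiply total cells by subset frequency, before and after, and divide output by input. If marginal zone recovery falls far short of follicular recovery, you have selective loss.

What if you don't believe the CD4 signal? Try both OX-35 and OX-38, use both marginal zone definitions, and gate out CD11b/c-positive and OX-62-positive cells. Checking is sensible, because the staining is known only from young adults of a couple of inbred strains, and the loss I described is a prediction from it. Your own counts will tell you its size.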